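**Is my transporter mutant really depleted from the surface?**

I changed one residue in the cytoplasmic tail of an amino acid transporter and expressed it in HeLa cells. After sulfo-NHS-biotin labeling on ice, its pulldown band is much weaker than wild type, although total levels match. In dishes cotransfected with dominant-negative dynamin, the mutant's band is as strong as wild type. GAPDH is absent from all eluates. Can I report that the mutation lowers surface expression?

Writing off the faint band as a chemical artifact would throw away a real change in localization. That suspicion belongs to proteins whose extracellular lysines are missing or out of reach, which label weakly even when they are plentiful at the surface. Lipid-tagged mouse TMC1 is thought to be such a case.

Your dynamin dishes answer that concern. The very same mutant labels strongly when endocytosis is inhibited, so it has reactive outside amines. Read the pulldown in the usual way.

Quantify unsaturated eluate and input bands, correct for the fraction of each sample loaded, and divide surface by total. Express that ratio relative to wild type from the same experiment and condition. Repeat across independent transfections, keeping the GAPDH check and including a dish without biotin. If the reduction exceeds replicate variation, report lower steady-state surface expression. There is no need to add colocalization or fractionation.

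The rescue suggests faster removal from the membrane, but measure internalization over time before claiming that mechanism.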